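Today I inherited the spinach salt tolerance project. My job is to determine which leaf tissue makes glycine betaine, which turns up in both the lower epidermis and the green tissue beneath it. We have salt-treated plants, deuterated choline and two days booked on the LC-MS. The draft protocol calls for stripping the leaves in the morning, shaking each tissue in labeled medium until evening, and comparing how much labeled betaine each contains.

I must feed the choline through the petioles of whole detached leaves and strip them only at harvest, freezing the fractions at once. Isolated tissue can lose its product and seem idle, as lupin epidermis does within hours. I do not know whether spinach does, but measuring unlabeled betaine before and after shaking would tell me. Because betaine moves, I will take early and late harvests and ask where its labeled amount and percentage rise first. Labeled choline will reveal uneven delivery, and locating choline monooxygenase in fresh leaves will test my answer independently.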